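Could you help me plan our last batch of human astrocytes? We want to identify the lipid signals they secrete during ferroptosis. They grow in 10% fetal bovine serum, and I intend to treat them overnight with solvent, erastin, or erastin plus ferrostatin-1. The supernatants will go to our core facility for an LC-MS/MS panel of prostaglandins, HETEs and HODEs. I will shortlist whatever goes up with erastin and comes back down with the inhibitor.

Your serum already contains many of those analytes. Living cells consume oxylipins, so a dying culture can look like a secreting one just by leaving more behind. This could explain much of your shortlist. Ferrostatin-1 can also depress normal prostaglandin output, making a rescue look better than it is.

1. Add wells of astrocytes with only ferrostatin-1, and wells of medium with no astrocytes. Incubate everything together in one serum lot, and record cell number and viability.
2. Call an analyte secreted only if its erastin value exceeds both solvent and incubated medium.
3. Measure baseline suppression by comparing inhibitor alone with solvent, since its size in astrocytes cannot be assumed. Both must be above the quantification limit.
4. Fit a two-way ANOVA to log concentrations and test the erastin-by-inhibitor interaction.
5. Shortlist secreted lipids whose co-treatment/inhibitor-only ratio is close to one and clearly smaller than erastin/solvent. Mark those with similar ratios as unresolved, and tabulate concentrations and confidence intervals.

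Confirm the leading candidates with RSL3 and with FSP1 overexpression, including uninduced overexpressing cells.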